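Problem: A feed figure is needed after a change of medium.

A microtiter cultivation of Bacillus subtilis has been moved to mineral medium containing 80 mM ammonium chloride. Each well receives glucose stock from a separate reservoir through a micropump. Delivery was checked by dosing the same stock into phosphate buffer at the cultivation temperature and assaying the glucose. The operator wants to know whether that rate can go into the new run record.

The usual approach is to carry the buffer calibration over, and its weakness appears with standard plates that release glucose from crystals in silicone. There, ammonium roughly halves measurable delivery, possibly through a reaction inside the matrix, so ammonium-free buffer gives about twice the right figure.

Here a pump supplies the glucose, and there is no sugar-loaded matrix for ammonia to enter. Keep the rate you measured. Calculate the delivered mass as stock concentration × flow rate × feeding time, and enter it in the record with no adjustment for ammonium.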